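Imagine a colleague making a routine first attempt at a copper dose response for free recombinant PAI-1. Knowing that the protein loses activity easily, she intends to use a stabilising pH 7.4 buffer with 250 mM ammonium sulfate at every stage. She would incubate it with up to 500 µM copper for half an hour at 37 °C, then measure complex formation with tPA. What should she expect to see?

She should expect a shallow curve that never falls to half activity, making a sensitive protein seem resistant. Her buffer suppresses copper inactivation, although nobody knows exactly how. The midpoint lies above 1 mM under her conditions, compared with roughly 150 µM at 100 mM ammonium sulfate. Her caution suits copper-free handling, but it defeats this measurement. She should perform the exposure at 100 mM, correct the pH after adding copper, and accept losing about a quarter of the activity in the incubated copper-free control that serves as her reference.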